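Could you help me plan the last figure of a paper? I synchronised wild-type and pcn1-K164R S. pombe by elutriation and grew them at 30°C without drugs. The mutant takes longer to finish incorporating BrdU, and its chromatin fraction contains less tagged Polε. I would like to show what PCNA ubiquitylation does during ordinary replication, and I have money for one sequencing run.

Your only mutant changes the clamp itself. K164R is probably hypomorphic, because rad18Δ has nearly normal bulk progression, and neither rad18Δ nor pli1Δ detectably loses bound Polε. Your present figure therefore supports only an allele defect.

First, repeat both assays with wild type, K164R, rad18Δ, rad18Δ K164R and pli1Δ, timing entry separately from progression. Laboratories disagree here, so confirm the pattern in your background. Credit ubiquitylation only where rad18Δ and K164R share a defect and the double mutant is no worse.

Then spend the sequencing run on BrdU immunoprecipitates from wild-type and rad18Δ time courses. Define G as the dot-blot signal over its final value. In 300 bp bins, divide depth-normalised counts by unreplicated input, multiply by G and divide by the bin's fully replicated enrichment. Fit cumulative normal curves against G and compare strains at 0.25, 0.5 and 0.75.

Expect late regions between origins to lag while early origins keep pace. Support that by testing for less loaded PCNA in late S phase and more S1-sensitive gaps.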